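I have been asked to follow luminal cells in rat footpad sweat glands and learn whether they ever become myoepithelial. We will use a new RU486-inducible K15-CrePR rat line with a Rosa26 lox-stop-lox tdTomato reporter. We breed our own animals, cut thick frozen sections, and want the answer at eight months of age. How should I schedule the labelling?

Fading over eight months is the obvious fear, but this reporter is switched on by a permanent, inherited change in DNA.

What bothers me more is that one identifier will decide which cells count, in a species where I haven't seen it tested. An identifier is exclusive only among the populations someone has examined, and any others sharing it get credited to the target. Microbiologists meet this when mice already carry Staphylococcus aureus of the same seven-gene type as the strain given, so failed colonisation passes for success.

My residents would be myoepithelial cells labelled from the outset. Months later, I would call them descendants of luminal cells.

In mouse sweat glands, K15 appears to lose selectivity with age: induction on postnatal days 5–9 can mark luminal cells alone, whereas even two days in adults can mark both layers. Labs disagree, and rats may have a different window or none. So I'll pilot five daily doses while the glands are forming, beside an adult-induced group. Around weaning for the pups, and after the same interval for the adults, I'll stain for luminal K8 and myoepithelial smooth muscle actin. If almost no early-labelled cells are myoepithelial, I'll induce early and let the rats reach eight months without further drug, alongside vehicle controls. Otherwise, I'll try a lower dose or validate another driver.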